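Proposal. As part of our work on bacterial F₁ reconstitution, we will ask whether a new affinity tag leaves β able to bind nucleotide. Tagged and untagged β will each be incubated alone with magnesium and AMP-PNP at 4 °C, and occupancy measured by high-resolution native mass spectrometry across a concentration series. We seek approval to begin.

Review. The authors use a substitute ligand intended to lack just one property. Substitutes can lack others too, so that a failure gets assigned to the wrong cause. In F₁ reconstitution, AMP-PNP can yield nothing above α₂β₂γε, although ADP and ATPγS support complete rings, and hydrolysis then seems essential. The evidence across laboratories is inconsistent, and assembly experiments should verify the third pair for every ligand.

That problem needs a ring to be forming, with α and β together. These samples contain only β, so there are no αβ pairs and no third pair to lose. The readout is binding itself, and both proteins receive the same ligand.

I see no reason to request further analogues. The titrations can proceed as written, with occupancy of tagged β judged against the untagged protein.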